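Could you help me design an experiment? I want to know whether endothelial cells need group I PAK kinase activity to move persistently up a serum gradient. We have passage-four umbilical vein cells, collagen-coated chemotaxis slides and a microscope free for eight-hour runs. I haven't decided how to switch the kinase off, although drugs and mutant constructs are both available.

Both options stop catalysis while leaving the protein in the cell. A protein in that state can go on gathering partners, and may do something new with them, so the phenotype can reflect a gain as well as a loss.

In fibroblasts, inhibited PAK seems to build up as a scaffold that drives PI3K, producing protrusions that may drown out a gradient. Unrelated drugs and kinase-dead PAK can all share this effect. If your cells do likewise, you would overestimate their need for catalysis. That is only a suspicion, since labs disagree and phospho-AKT actually falls in some cancer lines.

Use a drug, but first compare it with vehicle at your intended dose and timing. Measure phospho-AKT over total AKT and spreading, and score cortactin rings in at least 100 cells per replicate.

Whatever you find, run vehicle, PAK inhibitor, 10 µM LY294002 to block PI3K, and both, dosing an hour before tracking with and without a gradient. Verify that the combination suppresses any excess signalling and keeps PAK inhibited. Endothelial migration often needs PI3K, so the test counts only if the gradient still improves persistence under LY294002 alone. If so, ask whether adding the PAK inhibitor removes that improvement. Only a defect that remains there supports a direct need for catalysis.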